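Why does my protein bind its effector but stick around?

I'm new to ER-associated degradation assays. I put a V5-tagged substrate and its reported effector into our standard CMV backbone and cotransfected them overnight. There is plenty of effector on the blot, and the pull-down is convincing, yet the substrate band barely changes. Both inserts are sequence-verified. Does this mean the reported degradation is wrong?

Not necessarily. CMV may be producing more substrate than the cell's degradation machinery can handle, however much effector binds it. Switch the substrate to a promoter that is weaker in your cells, such as SFFV U3 in HeLa, and leave the effector alone. Titrate substrate downward at constant total DNA, measuring the fraction left with effector versus without. Pick a quantifiable level where that fraction stops decreasing, and only afterwards optimize the effector. The overload explanation is inferred from limited evidence, but better degradation at lower expression would support it.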